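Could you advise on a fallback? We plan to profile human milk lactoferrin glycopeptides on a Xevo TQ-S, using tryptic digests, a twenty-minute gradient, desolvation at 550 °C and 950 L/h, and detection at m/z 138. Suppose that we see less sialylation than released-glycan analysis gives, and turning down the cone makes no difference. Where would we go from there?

Look at the stage where your molecules absorb energy before being sorted. Any active step can yield side products that a detector accepts as genuine. In RNA sequencing, the copying enzyme can make false tags from its own primer, possibly by switching templates, and these travel through the procedure alongside real ones.

Your false tags would be glycopeptides that lose sialic acid in the source and get counted as smaller glycoforms, depressing apparent sialylation.

An unresponsive cone doesn't rule this out. With an antibody glycopeptide on your instrument, the damage probably happens during spraying and drying, since it tracks desolvation temperature, gas flow and, more weakly, capillary voltage. Lactoferrin needs its own test. Resolve the native smaller form, then measure desialylated area D and parent area P at the parent's retention time. Vary all three settings together around 400 °C, 400 L/h and 3 kV. If I'm right, D/(D + P) should fall under gentler conditions. Choose its minimum among settings with adequate signal.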